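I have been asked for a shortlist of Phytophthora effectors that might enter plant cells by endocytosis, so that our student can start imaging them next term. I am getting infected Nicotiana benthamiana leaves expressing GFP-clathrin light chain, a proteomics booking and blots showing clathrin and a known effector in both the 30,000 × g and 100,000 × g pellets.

My shortlist can only contain what the beads recover. Coated vesicle size points me towards the faster pellet, but effectors co-purify mostly from the slower one, probably because plant endosomes retain clathrin. Those crude blots cannot reveal that difference, and choosing wrongly could erase good candidates.

I will therefore submit detergent-free anti-GFP captures of the 30,000 × g pellet first. Few effectors support this preference, so I will also capture the faster pellet from equal tissue and compare each candidate's total signal and signal per captured bait before dropping anything.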